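Can a correction make a measurement worse? Consider chemists who detect chlorine by its reaction with lead-bearing ions. Phosphorus in a sample removes many of those ions, yet the chlorine signal drops proportionally less, probably because the lead phosphate ions formed also react. Dividing by the surviving original ions then reports too much chlorine. The reference has a response of its own, and the arithmetic credits it to the thing being measured. I thought of this over your proposal.

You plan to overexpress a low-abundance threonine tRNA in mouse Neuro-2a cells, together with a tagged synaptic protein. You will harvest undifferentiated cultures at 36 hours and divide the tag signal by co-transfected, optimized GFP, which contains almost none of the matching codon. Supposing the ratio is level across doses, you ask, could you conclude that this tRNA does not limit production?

Your added tRNA, like the phosphorus, can reach both terms of the fraction, since both proteins must be translated. The chemists' denominator falls, but yours might rise. A level ratio could thus mean either that nothing responded or that both proteins gained equally, and you might abandon a correct hypothesis.

So I would not conclude that yet. In HEK293 cells, supplying scarce tRNA-Thr(UGU) increases optimized GFP, although the standard rules assign nearly all its threonine codons to another tRNA. Whether your cells do likewise needs testing. Please run the doses with GFP alone as well, and express each protein separately against total protein, averaging independent transfections. If both stay level, and the tRNA really increases, your conclusion is supported. If both climb, report two responses and drop the ratio.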